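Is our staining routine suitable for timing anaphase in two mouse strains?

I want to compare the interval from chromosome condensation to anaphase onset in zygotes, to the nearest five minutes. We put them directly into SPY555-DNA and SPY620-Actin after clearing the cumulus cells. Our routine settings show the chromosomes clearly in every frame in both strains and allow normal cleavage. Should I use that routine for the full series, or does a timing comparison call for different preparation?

Best answer: Use your routine. You can already see the chromosomes in every frame, which is all this measurement asks of the stain.

Preparation deserves another look when weak signal makes you lose chromosomes or guess when they separate. By report, mouse zygotes stain much more brightly with your two dyes if acid Tyrode's is used first to take off the zona pellucida. Someone short of signal should try that, verify that the zygotes are brighter and still divide properly, and reset exposures for them.

In your movies, a brighter image would put anaphase in the same frame. Your precision depends on the frame interval and on consistent scoring, so you would be adding an acid treatment and more handling for no better answer.

Define condensation and first visible separation before you begin, acquire often enough for five-minute precision, and record the strains side by side. Have the movies scored without strain labels, and note which female each zygote came from. Leave the zona on and run the series at your established settings.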